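Feeding carbon-13 acetate is meant to reveal which lipids a trypanosome makes. Its fatty acids look unlabelled although it does make them, probably because a large stock, partly taken from serum, swamps the new molecules. My note from this reading is that a total can stay level while one ingredient changes.

Now for my own job.

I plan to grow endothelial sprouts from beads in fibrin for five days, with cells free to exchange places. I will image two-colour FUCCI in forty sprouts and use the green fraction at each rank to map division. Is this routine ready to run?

Not yet, because green is a total too. G2 cells are the ingredient nearest division, and S cells could swamp them. Worse than the lipid stock, S could slope the opposite way, hiding a busy tip.

Invading tumour cells can copy their DNA behind and move up during G2, letting leaders divide most with the least EdU. Labs disagree, and sprouts may differ, so I must test it. I'll plot G2/S by rank, using EdU for S and cytoplasmic cyclin B1 without phospho-histone H3 for G2. I'll also fix immediately after pulses of 15 to 120 minutes. With drift, older, EdU-negative G2 cells should lie ahead of labelled ones.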